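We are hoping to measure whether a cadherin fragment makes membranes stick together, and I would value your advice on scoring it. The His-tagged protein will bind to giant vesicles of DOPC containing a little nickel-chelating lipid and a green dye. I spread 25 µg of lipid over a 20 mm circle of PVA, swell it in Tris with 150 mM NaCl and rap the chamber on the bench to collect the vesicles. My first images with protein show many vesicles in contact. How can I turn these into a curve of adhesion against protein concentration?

You cannot yet attribute those contacts to cadherin. At your salt concentration, vesicles develop on PVA as closely packed, surface-bound hemispheres. Rapping the chamber tears them off in groups that resemble protein-driven adhesion, even though it would release single vesicles from a low-salt preparation. Image a sample without protein, and rebuild the preparation so that the vesicles start out separate.

1. Spin a 5% solution of PVA, molecular weight around 145,000, onto plasma-cleaned coverslips and dry them for half an hour at 50°C.
2. Reduce the lipid to about 1.3 µg/cm² to leave space between growing vesicles. Your circle covers about 3.1 cm², so spread roughly 4 µl of a 1 mg/ml solution evenly across it.
3. Remove the solvent under vacuum for no less than two hours, then add 1 ml of your buffer and leave it for about an hour at room temperature.
4. Meanwhile, coat the observation chambers with 3 mg/ml beta-casein for five minutes so that the glass does not rupture the vesicles.
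5. Without jolting the growth chamber, gently pipette 200 µl up and down slightly above the film. This step and the low load matter most. Even brief sonication is no alternative, as it yields smaller vesicles with internal tubes and stuck debris.
6. Carry the suspension over in a cut tip and look for separate, defect-free vesicles of roughly 10–100 µm. Groups call for less lipid and fewer knocks, while small or tubulated vesicles call for gentler handling.

The basis for these steps is qualitative imaging of DOPC, and your chelating lipid could change the outcome. Check by harvesting parallel chambers with tapping and with pipetting, then counting single, clustered and defective vesicles.

Once the starting material is mostly single, add your protein series at a fixed vesicle density and incubation time. Plot the fraction of vesicles in contact against concentration, alongside a protein-free control from the same harvest.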